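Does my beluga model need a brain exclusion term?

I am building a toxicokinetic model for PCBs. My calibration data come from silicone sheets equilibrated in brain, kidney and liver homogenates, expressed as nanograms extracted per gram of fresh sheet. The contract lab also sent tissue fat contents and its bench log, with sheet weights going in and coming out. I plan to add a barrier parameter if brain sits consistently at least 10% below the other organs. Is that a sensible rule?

Your denominator is the fresh sheet's mass, but the lab extracted silicone plus absorbed lipid, which brings extra PCBs with it. Brain sheets tend to absorb less lipid than the others, so their values are less inflated, and that can mimic a barrier. The artefact might be under a tenth against kidney, yet exceed your threshold against liver.

Recalculate from the bench log before fitting. Confirm that the outgoing weights were taken on wiped, rinsed and dried sheets. For each one, take the ingoing mass m and compute f = (outgoing mass − m) / m. Then use C = A / [m(1 + Kf)], with A the blank-corrected PCB amount and K the congener's lipid/silicone partition coefficient, or roughly 23 failing that.

Do not substitute fat contents or one average f. Kidney is leaner than brain, yet can give double the gain. Support for that figure is limited, so inspect your own replicates and blanks.

Consider the barrier term only if the deficit within animals survives correction and exceeds replicate scatter.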